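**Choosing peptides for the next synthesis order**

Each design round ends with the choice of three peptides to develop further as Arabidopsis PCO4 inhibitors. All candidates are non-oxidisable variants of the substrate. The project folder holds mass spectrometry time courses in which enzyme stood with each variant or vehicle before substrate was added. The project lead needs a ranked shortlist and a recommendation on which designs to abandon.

1. Do not rank from the existing files. Time spent with an unreactive mimic can make PCO4 several times faster, so you could abandon a real inhibitor. Vehicle wells miss this effect because they contain no mimic.
2. Repeat the assay with each candidate in the substrate mix, and start it by adding enzyme. This step matters most, because the enzyme then meets both peptides at once.
3. Run parallel wells with candidate in the enzyme mix for six minutes, to measure the effect of early exposure separately.
4. Give both arrangements vehicle and unrelated-peptide controls, since even unrelated peptides can lift rates modestly.
5. Quench samples at 0, 0.5, 1, 1.5, 2 and 5 minutes. Fit each linear range individually, because faster wells exhaust substrate earlier.
6. Calculate R = candidate rate / matching vehicle rate. Shortlist peptides whose simultaneous R is below one by more than control scatter, and choose the final three by dose-response in that same order.
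7. Record R near one as "no inhibition detected", because residual enhancement can conceal binding.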